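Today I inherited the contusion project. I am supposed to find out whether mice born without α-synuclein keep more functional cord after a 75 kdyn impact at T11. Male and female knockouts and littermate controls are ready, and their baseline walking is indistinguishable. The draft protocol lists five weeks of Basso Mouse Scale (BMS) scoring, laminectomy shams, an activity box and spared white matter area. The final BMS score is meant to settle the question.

What would I conclude if the knockouts scored badly? Their dopamine signalling is altered, and a weakness they compensate for now could emerge after injury. They might lose a couple of BMS points while keeping more axons. My shams would miss that because their cords are intact, and the activity box could miss it because a mouse can keep moving without stepping well.

I need to supply the drive and see whether stepping appears. A direct D1/D5 agonist will work independently of dopamine release, so I will add SKF-81297 to the protocol.

On days 7 and 14, I will have both genotypes scored, injected intraperitoneally with 1 mg/kg, and scored again at 15 minutes by the same blinded observers. If our injury level needs a different dose, I will pilot between 0.1 and 2 mg/kg. I will note who reaches BMS 4, since a small gain can mean plantar stepping, and record 10 minutes of movement time on and off drug.

My comparison is each animal's later score minus its earlier score, by genotype. Randomized vehicle groups will cover retesting and lingering effects and let me test the genotype-by-treatment interaction. The method has little validation, so I also want controls with equally low scores and thus equal room to improve.

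If only knockouts improve transiently, with activity unchanged, I will suspect underdriven circuits, though I will not have proved dopamine deficiency. Matching gains would point to nonspecific facilitation. No response could mean damage, too little drug or another transmitter.

The recovery curve gets only drug-free scores, taken before surgery, on days 1 and 3, and weekly from day 7.

For protection itself, white matter area is too coarse. I will count axons and neurons to about 600 µm from the epicentre and examine the sexes separately. Any therapeutic claim must wait for temporary suppression after injury.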